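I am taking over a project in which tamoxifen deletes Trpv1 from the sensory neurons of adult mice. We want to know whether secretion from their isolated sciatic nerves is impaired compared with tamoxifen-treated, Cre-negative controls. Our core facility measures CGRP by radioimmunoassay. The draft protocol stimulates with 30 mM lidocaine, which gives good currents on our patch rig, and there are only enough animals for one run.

What I need most is a stimulus whose effect depends on the channel. The patch-rig concentration fails that requirement in nerve. At 30 mM, control release drops while channel-deficient nerves start secreting by another mechanism, partly through stored calcium. Even a complete deletion could be missed. Radioimmunoassay counts the same peptide whatever released it, so the detector cannot rescue me.

All the tissue therefore goes to 10 mM, where full TRPV1 loss should remove over 90% of the response and incomplete deletion should remove less. That concentration is not a proven optimum, since little of the range has been mapped, but splitting this cohort would weaken my only comparison.

The recipe is 2.71 mg/mL anhydrous lidocaine hydrochloride in carbogen-gassed synthetic interstitial fluid, with 1.5 mM calcium, at pH 7.4. Working at 32°C, I will wash for 30 minutes, then collect two baselines, one stimulated sample and one recovery sample, each lasting five minutes. I will subtract the second baseline from the stimulated value and compare groups by Mann–Whitney test.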